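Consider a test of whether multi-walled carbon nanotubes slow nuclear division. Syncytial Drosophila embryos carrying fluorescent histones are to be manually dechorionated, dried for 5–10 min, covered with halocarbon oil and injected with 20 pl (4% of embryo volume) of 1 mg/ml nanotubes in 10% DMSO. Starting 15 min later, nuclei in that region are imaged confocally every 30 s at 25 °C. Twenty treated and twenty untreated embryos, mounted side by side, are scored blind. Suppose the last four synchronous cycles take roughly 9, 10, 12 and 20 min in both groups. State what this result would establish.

I first compare the timings with normal development. Roughly 9, 10, 12 and 20 min is what I'd expect for cycles 10 to 13 at 25 °C, so drying, oil and illumination are unlikely to have slowed both groups enough to conceal an effect. Frames every 30 s should reveal a consistent delay of about a minute per cycle.

I wonder about using untreated controls, since the treated embryos also receive a puncture and DMSO. Had they slowed, I would need vehicle injections to assign the cause. With equal timings, however, the vehicle would have to accelerate division by just enough to cancel a nanotube delay in all four cycles, which is implausible.

Then I ask what exposure the nuclei received. The injection contains 20 pg of nanotubes. An embryo about 500 by 180 µm holds roughly 9 nl, so 20 pl is nearer 0.2% of its volume than 4%. That gives an average of about 2 µg/ml instead of 40 µg/ml, so the stated figure needs correcting, although the comparison is unaffected. Nanotubes may also clump and spread poorly, which would matter if distant nuclei were scored. Here the imaged nuclei lie in the injected region, where exposure should be greatest.

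I would conclude that injecting a nominal 20 pg of this nanotube preparation does not detectably slow nearby nuclear divisions during cycles 10 to 13, to a resolution of roughly half a minute to a minute per cycle. That is a sound negative result, to be reported with the injection volume confirmed and the percentage corrected. It does not extend to higher doses or later development.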